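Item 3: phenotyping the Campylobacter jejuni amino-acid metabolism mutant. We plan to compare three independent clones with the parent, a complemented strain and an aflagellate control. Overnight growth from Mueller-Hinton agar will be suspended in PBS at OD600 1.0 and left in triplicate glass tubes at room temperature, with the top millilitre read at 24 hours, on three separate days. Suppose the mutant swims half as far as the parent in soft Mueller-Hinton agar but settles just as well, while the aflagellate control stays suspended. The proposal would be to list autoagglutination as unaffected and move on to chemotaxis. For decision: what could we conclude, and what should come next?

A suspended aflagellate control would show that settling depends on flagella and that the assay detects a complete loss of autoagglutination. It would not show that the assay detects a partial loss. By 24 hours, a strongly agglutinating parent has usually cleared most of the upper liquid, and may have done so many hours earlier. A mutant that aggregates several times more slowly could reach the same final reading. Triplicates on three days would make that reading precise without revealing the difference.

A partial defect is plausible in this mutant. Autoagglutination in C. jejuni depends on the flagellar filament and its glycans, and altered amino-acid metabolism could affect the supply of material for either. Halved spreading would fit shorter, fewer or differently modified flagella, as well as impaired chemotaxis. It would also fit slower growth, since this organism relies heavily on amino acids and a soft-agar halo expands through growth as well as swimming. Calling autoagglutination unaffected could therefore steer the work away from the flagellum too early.

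What, then, would let a partial loss show? The clones and repeats all share one suspension medium, and if cells clump easily in it, a reduced set of flagella might be enough. That is a reason to doubt the negative, but nothing in the plan tells us whether PBS really is too forgiving.

It has been found experimentally that it can be. A partly flagellated mutant can look normal in PBS, and in plain Mueller-Hinton broth too, while settling less than its parent in broth with 0.002% Tween-20. The detergent may weaken adhesion, although that is only a possibility, and the recipe rests on narrow evidence.

Record only that no difference was seen in PBS at 24 hours, and retest before moving to chemotaxis. Suspend all the strains at OD600 1.0 in 5 mL of Mueller-Hinton broth with 10 µL of 1% Tween-20, keeping PBS tubes alongside. Take the main reading at 24 hours, because in practice the gap can close by 48. If the mutant clones lag and the complemented strain does not, examine their flagella next.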